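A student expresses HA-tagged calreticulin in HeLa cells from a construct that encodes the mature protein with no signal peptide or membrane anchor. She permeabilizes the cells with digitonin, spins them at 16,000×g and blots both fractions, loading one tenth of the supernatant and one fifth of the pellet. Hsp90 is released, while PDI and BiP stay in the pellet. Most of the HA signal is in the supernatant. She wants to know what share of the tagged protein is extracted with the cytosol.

The usual comparison of supernatant and pellet answers her question.

That comparison becomes misleading when a protein enters the ER and can be packaged for transport to the Golgi. Small vesicles stay suspended at 16,000×g, so their cargo appears cytosolic while still inside a membrane. PDI and BiP can miss this because they largely remain in the ER. For such cargo, the supernatant gives only an upper bound on free protein until it has been cleared at 100,000×g or tested for accessibility.

This construct, however, has no signal peptide or anchor. Its product is made in the cytosol and does not enter the ER lumen, so it is not loaded into transport vesicles. Any vesicles in the supernatant add no enclosed HA signal, and she can proceed with the fractions she has.

1. Confirm that Hsp90 release is nearly complete. Cells that remain sealed carry their cytosol into the pellet and lower the estimate.
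2. Confirm that PDI and BiP remain in the pellet, showing that the digitonin spared the ER.
3. Quantify the HA bands on an unsaturated exposure and subtract local background. Use the tag because a calreticulin antibody would also detect the cell's own ER protein.
4. Correct for loading. Multiply the supernatant signal by ten to obtain S, and the pellet signal by five to obtain P. This step matters most here, since the pellet lane represents twice as many cells.
5. Calculate the extracted fraction as S / (S + P).
6. Repeat with independent cultures and report the mean and spread.

She can report this value as the share of tagged protein extracted with the cytosol under her conditions. It describes the distribution of a protein made in the cytosol and carries no claim about exit from the ER.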